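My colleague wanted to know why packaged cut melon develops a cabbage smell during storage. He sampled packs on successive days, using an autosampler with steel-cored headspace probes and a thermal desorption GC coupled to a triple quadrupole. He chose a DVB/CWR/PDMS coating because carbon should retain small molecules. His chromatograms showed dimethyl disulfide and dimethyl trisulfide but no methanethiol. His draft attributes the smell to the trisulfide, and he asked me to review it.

I told him that the conclusion depends on his sampler. Steel-cored probes can miss methanethiol even at hundreds of µg/kg, and carbon in the coating is no guarantee against this. Such probes may also exaggerate polysulfides. Oxidation on steel is a plausible but unproven cause, and a selective detector cannot recover a compound that never reaches it.

I recommended repeating the work with a thin-film SPME device for surface area and one glass-jacketed PDMS stir bar for capacity.

1. Condition both under nitrogen for one hour at 230 °C, extending this to three hours between uses.
2. Put 3 g of melon purée and internal standard in a 20 mL vial. Hang both devices above the purée at a fixed depth and seal it.
3. Extract for 150 minutes at 40 °C. Leave it unstirred, as an untested precaution against oxidation.
4. Desorb the two in one tube, splitless at 50 mL/min. Start with 1.5 minutes at 30 °C, ramp at 100 °C/min to 240 °C, and hold for five minutes.
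5. Collect on Tenax TA at −10 °C, then heat the trap to 240 °C for five minutes, injecting splitless onto a 60 m wax column. These settings have room for optimization.
6. Try extractions of 60 to 180 minutes in melon, stopping when signals plateau or precision deteriorates.
7. Calibrate in melon. Take 3σ/S and 10σ/S as the detection and quantitation limits, with σ the standard deviation of the lowest standard's response and S the slope. Verify anything below 5 µg/kg by spiking.

Other laboratories have had mixed results, and the support comes mainly from spiked samples on a different detector. He should therefore compare both samplers near 10 µg/kg, adding methanethiol alone. If the polysulfide peaks grow, conversion is occurring, and he cannot yet blame the smell on trisulfide.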